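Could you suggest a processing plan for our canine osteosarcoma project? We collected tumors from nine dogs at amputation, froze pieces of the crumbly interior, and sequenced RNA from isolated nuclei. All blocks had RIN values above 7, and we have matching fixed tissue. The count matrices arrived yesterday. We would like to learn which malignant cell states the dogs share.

Data like yours arise when nuclei are released from tumor that was partly dying before surgery. Such tissue can give mitochondria-rich profiles, so the customary 5% cutoff could erase many malignant states. Compute 100 × mitochondrial UMIs / total UMIs and remove only nuclei above about 50%. Cluster, then inspect mitochondria-rich groups for lineage, proliferation and inferred copy number. Keep identifiable populations backed by cleaved caspase-3 staining in the matching tissue, and discard low-complexity groups lacking a lineage. This ceiling is borrowed from limited human evidence, so compare your states with and without those nuclei.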